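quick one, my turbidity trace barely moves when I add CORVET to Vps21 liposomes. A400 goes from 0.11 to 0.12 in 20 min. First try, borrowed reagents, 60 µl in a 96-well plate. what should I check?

My first suspect is Vps21 that isn't GTP-loaded or isn't on the liposomes, but check the readout first because it takes minutes. Your 60 µl gives a light path of only about 2 mm, and much of that 0.11 may be plate and buffer.

1. Read a buffer blank. If your liposomes are barely above it, use a half-area or 384-well plate and about 0.3 to 0.5 mM lipid. Adding streptavidin to biotinylated liposomes, or polylysine to anionic ones, shows whether you can detect clustering.

2. Reload the Rab. Incubate it with 1 mM GTP or GTPγS and EDTA in excess over magnesium for 20 to 30 minutes at 30 °C, then add MgCl2 to about 5 mM above the EDTA. Use it promptly, and prepare a GDP sample alongside.

3. Ask the lender how the Vps21 is anchored. A His-tagged version needs around 3 to 5% nickel lipid and no free EDTA, so desalt after loading. Prenylated Vps21 supplied with GDI needs nucleotide exchange in the presence of liposomes. Confirm attachment by flotation and a gel.

4. Get the lipid recipe too. Yeast CORVET depends on the membrane as well as the Rab, and can look inactive at the customary 1 to 2 mol% PI3P. Use about 10 mol%, replacing PC, in a full dilinoleoyl vacuole-mimic mix (PC, PE, PS and PA, plus soy PI, ergosterol and DAG). Plain PC/PE or palmitoyl-oleoyl mixes can fail even with high PI3P.

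5. Titrate a freshly thawed CORVET aliquot from about 25 to 200 nM. Keep final salt near 150 mM, counting what comes from the storage buffer, since high salt weakens membrane binding.

6. Read a baseline before adding CORVET, then restart immediately. Fast clustering can finish before the first read, so compare your starting value with a well given storage buffer alone.

For the next run, compare GTP, GDP, no Rab and no CORVET wells, and look at a few microlitres of each under a microscope, using fluorescence if the liposomes are labelled. Clusters only in the complete GTP reaction mean that the readout is the problem. If there are none despite attached Rab and suitable lipids, test CORVET in a Vps21-GTP pull-down or borrow another batch.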